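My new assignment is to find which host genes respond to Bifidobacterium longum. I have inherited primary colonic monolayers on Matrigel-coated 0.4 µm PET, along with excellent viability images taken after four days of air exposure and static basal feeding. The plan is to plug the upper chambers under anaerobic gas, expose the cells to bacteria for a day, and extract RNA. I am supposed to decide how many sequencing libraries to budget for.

Viability measured in air does not predict survival under anaerobic gas with bacteria. On these inserts I could lose most cells and end up sequencing injured survivors, however many libraries I buy.

So I will change the support first, to 8 µm PET with a dried collagen film. Large pores alone would prevent confluence. To anchor the film, I will use plasma for 5 minutes, 5% aminopropyltriethoxysilane for an hour, a wash, and 1% glutaraldehyde for 30 minutes, then air-dry. Next I will gel 200 µL of neutralized collagen I (1 mg/mL) in a 12 mm mold at 37 °C and dry it at 40 °C for at least 5 hours. Rinsing, mounting on oxygen-impermeable inserts, disinfection, and 1% Matrigel follow.

The film can itself raise IL-8, so my budget must include bacteria-free anaerobic cultures on it. Since it has little history across donors, I will pilot ours beside standard inserts and check whole-membrane coverage after the full exposure before fixing library numbers.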